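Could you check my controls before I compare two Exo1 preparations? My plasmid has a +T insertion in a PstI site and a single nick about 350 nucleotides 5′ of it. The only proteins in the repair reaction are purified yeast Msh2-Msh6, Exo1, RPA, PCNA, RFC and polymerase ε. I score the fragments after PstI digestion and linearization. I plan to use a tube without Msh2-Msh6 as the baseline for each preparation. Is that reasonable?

Yes. That baseline misleads when Mlh1-Pms1 nicks beside the extra T and PstI nicks the opposite strand, breaking unrepaired DNA. Such reactions need a control lacking only polymerase. Your mixture contains no Mlh1-Pms1, and the starting nick is far from the site. Polymerase ε also does not displace strands, so removing Msh2-Msh6 will not inflate the baseline as it can with polymerase δ.

Go ahead. Express the fragments as a percentage of fragments plus full-length linear DNA, subtract each preparation's matched baseline, and compare the resulting Msh2-Msh6-dependent repair.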